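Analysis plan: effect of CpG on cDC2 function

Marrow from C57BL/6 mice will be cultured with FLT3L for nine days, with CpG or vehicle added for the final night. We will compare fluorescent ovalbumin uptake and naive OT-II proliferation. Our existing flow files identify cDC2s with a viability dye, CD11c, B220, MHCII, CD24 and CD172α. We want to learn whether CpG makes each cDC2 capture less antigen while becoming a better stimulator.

The panel lacks CD115 and CX3CR1. Without them, the MHCII-high cDC2 gate includes DC-lineage precursors, which can account for half its cells or more. They capture abundant antigen but prime weakly. Because overnight CpG depletes them and increases mature cDC2s, a change in composition alone could produce the predicted result. Neither Zbtb46 expression nor monocyte exclusion would establish purity.

We will therefore proceed as follows.

1. We will add CD115, CX3CR1 and CD83, leaving one channel for ovalbumin. Cells will stay cold during staining and sorting because CD115 is labile.
2. We will select live singlets, followed by CD11c+ B220−, MHCII-high, and CD24-low CD172α+ events.
3. We will plot CD115 against CX3CR1, with limits set by fluorescence-minus-one controls. This is the decisive step: only double-negative cells count as cDC2s. Double-positive precursors will serve as a comparator.
4. We will divide cDC2s into CD83− immature and CD83+ mature cells, and report all three subset frequencies in both arms. The expected proportions come from one laboratory, so we will rely on our own measurements.
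5. To assess capture, we will supply fluorescent ovalbumin for one hour at 37°C and at 4°C, then compare the two signals within each subset.
6. To assess priming, we will pulse separate cultures with 100 µg/mL ovalbumin for 30 minutes, wash and sort. Graded numbers of each subset will be cultured with 25,000 naive OT-II cells for three to five days.
7. We will monitor survival, since precursor death in co-culture may contribute to weak priming.
8. We will check sorted cDC2s for clusters with dendrites after overnight culture. Modest uptake with strong priming is consistent with a successful sort.

CpG and vehicle will be compared within matching subsets. A difference that appears in the pooled gate but disappears within subsets will be interpreted as a shift in composition.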